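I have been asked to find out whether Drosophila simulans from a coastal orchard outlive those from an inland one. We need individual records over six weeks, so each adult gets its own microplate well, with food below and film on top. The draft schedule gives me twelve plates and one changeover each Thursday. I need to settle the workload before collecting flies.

Weekly replacement is the natural choice when one fly eats so little, but it gives condensation time to collect. Those droplets seem more dangerous than dried food, and tolerance varies by strain. I could mistake a difference in coping with wet walls for a difference in longevity.

I will therefore move everyone every 2–3 days, running fewer plates if necessary. Extra well space would not buy me time and might cost me older flies. I'll fill 96-well plates with 170 µL per well, let the surface cool and dry, and cut crosses in the film for aspirating without anesthesia.

This guidance rests on males of a few melanogaster strains, so I must check it in simulans. I'll log droplets and stuck corpses, and watch whether daily deaths divided by flies starting the day fall after each move. Thursdays alone become acceptable only if both populations and sexes pass a six-week pilot with replicate plates on each schedule and vials alongside. The more delicate population sets the pace.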